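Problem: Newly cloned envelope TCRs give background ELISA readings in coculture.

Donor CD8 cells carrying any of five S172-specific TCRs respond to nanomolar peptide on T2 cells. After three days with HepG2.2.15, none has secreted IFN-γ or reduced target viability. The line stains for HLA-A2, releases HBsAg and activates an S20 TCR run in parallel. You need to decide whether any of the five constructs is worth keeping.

Widen the target panel before discarding a construct, changing both the amount of antigen and the host cell. Transiently transfect full-length S with the matching epitope into HeLa stably expressing HLA-A2. Test these alongside HepG2-SML, which makes abundant envelope, and HepG2.2.15. Add HBV-negative controls for both backgrounds.

Likely cause: HepG2.2.15 makes relatively little envelope and may display too little S172 for receptors of moderate avidity. Features of HepG2 itself may also matter. HBsAg release, HLA staining and S20 recognition do not demonstrate S172 presentation, and pulsed T2 cells need no processing.

Retest: Use one TCR-positive effector per 1 to 50 targets, reading cytokine and viability at 72 hours for the hepatoma lines. Killing can occur with little IFN-γ.

Decision: A target qualifies once any S172 receptor recognizes it antigen-specifically. Reject constructs that fail on qualified targets or respond to HBV-negative controls. Verify the best on infected HepaRG-A2.

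Caveat: This explanation rests on very few receptors. Raising S expression within one background will help show whether antigen is limiting.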